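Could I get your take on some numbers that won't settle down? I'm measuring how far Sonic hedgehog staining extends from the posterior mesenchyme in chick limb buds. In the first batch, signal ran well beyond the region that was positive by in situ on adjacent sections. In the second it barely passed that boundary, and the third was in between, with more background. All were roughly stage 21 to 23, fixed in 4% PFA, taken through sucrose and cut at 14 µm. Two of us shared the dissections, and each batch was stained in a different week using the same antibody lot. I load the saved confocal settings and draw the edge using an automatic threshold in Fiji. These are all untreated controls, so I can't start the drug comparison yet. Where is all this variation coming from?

My best bet is that the automatic threshold is turning differences in staining and background into differences in distance. Shh fades gradually, so a small shift in cutoff moves the edge a long way, and Fiji recalculates that cutoff from each image. I would work through the causes in this order:

1. Test the measurement on your existing images. Draw a wide posterior-to-anterior line profile, subtract background from anterior mesenchyme, and normalize to the posterior peak, excluding saturated images. Compare the distance to half maximum, measured from the in situ boundary. If the batches converge, the threshold was the main problem.

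2. Fixation or staining may have differed. Extracellular Shh is sensitive to handling, and two people can easily differ in time to fixative and time in it. Restain spare sections from all three batches together and image them in one session. If the differences vanish, they came from the staining or imaging run. If they persist, look to the tissue and sort the results by dissector. For new embryos, fix each immediately in fresh PFA for a set time, such as two hours at 4°C.

3. Stage and section position may be adding real variation. The bud and its Shh domain change considerably between stages 21 and 23, and oblique cuts stretch distances. Use one stage, keep wings and legs separate, and match section plane and level. Plotting your current distances against bud width will help reveal a stage effect.

4. The reference boundary may be moving. A chromogenic in situ domain widens with development time, so keep that constant, or use HCR with immunostaining on the same section.

For the drug comparison, put treated and control sections on the same slides, balance dissectors across groups, and count each embryo as one replicate. Include sections from a reference block in every run, since saved confocal settings do not guarantee constant laser output. If the protein range stays noisy, PTCH1 expression is a sturdier readout of how far signaling reaches.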